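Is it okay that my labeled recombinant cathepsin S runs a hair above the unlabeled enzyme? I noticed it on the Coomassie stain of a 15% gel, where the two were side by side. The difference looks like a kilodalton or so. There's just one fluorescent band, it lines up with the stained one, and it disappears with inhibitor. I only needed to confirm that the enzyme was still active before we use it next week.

Yes, that's fine. The probe attaches covalently and typically adds about a kilodalton, which a 15% gel can resolve on a protein this small. A single fluorescent band that matches the stained one and disappears with inhibitor shows that your cathepsin S is active. If essentially all of the Coomassie band shifted, most of the enzyme is active, too.

Keep the unlabeled stock in single-use aliquots at −80 °C and go ahead next week.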